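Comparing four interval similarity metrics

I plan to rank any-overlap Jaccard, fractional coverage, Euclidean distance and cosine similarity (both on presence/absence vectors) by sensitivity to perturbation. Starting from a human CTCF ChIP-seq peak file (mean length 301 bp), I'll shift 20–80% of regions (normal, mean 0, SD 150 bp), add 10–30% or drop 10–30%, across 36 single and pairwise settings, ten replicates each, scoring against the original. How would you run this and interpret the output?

Run it as planned and rank the metrics separately for shifting, adding and dropping. Expect any-overlap Jaccard to respond strongly to adding and dropping but barely to shifts, coverage to detect shifts well, and cosine to respond gently to adding and dropping.

Use one fixed set of genomic bins for the vectors, define coverage as the fraction of original bases still covered, and plot replicate means and spreads against perturbation level. Euclidean distance is unbounded, so rescale it and compare curve shapes. Check pairwise settings against their single components.

These expectations follow from the definitions. Dropping 30% gives Jaccard and coverage near 0.70 and cosine near 0.84. Adding 30% at new sites gives roughly 0.77 for Jaccard and 0.88 for cosine, with coverage unchanged. Euclidean distance grows as the square root of the number of flipped entries. A shifted 301 bp peak loses all overlap only about 5% of the time, but loses roughly 40% of its bases on average. The vector metrics register shifts when bin occupancy changes.

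Could this be peculiar to your CTCF file? The add and drop responses depend on proportions, and nothing in them is specific to CTCF. Longer regions would soften the shift responses, but coverage would still fall before overlap disappeared. One file is therefore enough for this comparison. Report the bin size and express shifts relative to peak length, here an SD of about half.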